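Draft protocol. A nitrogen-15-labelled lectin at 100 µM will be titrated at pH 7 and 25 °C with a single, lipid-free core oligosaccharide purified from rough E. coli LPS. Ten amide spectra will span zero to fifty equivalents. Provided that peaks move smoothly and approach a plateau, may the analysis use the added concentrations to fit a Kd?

Comments. Any such fit assumes that the protein has access to everything pipetted in. Greasy ligands that clump can break this assumption and make binding look weak or absent. Intact rough LPS carries that risk, so site mapping normally starts with better-dispersed smooth LPS, at about 0.1 rising to 0.8 mg/mL, with intensity checks and no Kd.

The clumping depends on lipid A's acyl chains, however, and your ligand has none. It is a water-soluble sugar whose molar concentration means what it says.

1. Prepare the oligosaccharide in the lectin's buffer.
2. Record the ten spectra as planned.
3. Fit the shifts to the usual binding equation, using total protein and sugar concentrations.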